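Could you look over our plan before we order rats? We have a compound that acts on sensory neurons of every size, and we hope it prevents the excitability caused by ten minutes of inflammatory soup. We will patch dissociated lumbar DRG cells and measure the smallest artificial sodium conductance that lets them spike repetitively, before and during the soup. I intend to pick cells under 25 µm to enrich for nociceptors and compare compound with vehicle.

Picking small nociceptors is customary, but they are already so close to repetitive firing that soup leaves little shift for your compound to prevent. Record transiently firing neurons above 30 µm instead, where the threshold should fall by half or so. Confirm that with vehicle first, as the evidence is modest.

Before and during soup, start from −65 mV and find the least conductance giving more than three spikes in two seconds, always at freshly measured rheobase. Divide by capacitance and keep any zeros. Compare absolute drops between treatments, controlling for baseline, because log ratios break at zero.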